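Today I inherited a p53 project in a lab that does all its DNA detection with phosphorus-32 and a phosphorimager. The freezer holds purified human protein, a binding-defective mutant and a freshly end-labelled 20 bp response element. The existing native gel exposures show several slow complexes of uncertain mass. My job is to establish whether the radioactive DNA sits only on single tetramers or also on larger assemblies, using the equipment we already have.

Bands like these arise because the label travels with whatever holds the DNA, at a speed set by charge and shape as well as mass. More native exposures therefore won't size them. After light glutaraldehyde treatment, though, p53 oligomers separate by size in SDS and still carry short duplexes, despite the reagent's weak reactivity towards duplex DNA. That should hold whether the label is a dye or a phosphate.

I'll let the complexes form for 15 minutes at 25°C, add fresh glutaraldehyde to 0.025%, and wait 20 minutes. Then I'll add SDS buffer without heating and run a 4–12% MOPS gel at 4°C and 150 V. Free probe may run off, so the lower buffer goes into radioactive waste.

I'll align the phosphorimage with the protein stain. Counts near 260 kDa would mark DNA-bearing tetramers, and counts at further steps of 200–250 kDa would mark their multiples. Unfixed, probe-only and mutant lanes will check retention with this label, and unlabelled competitors will test specificity. With recovery unknown, counts cannot give me affinity or duplexes per complex.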